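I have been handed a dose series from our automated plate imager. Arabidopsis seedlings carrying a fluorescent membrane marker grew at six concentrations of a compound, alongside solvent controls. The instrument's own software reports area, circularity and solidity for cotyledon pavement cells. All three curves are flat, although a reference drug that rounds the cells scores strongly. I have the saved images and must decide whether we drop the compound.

A flat curve describes only what the instrument managed to outline. If rising doses produce big, convoluted cells that fail segmentation, the remainder could look normal at every dose. The reference drug shows only that I can detect lost lobes.

What I need most is a sample the software had no part in choosing. I will hide the dose labels, put a diagonal across each field in ImageJ and trace all complete, sharp cells along it. For each I will record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

Overlaying the instrument's outlines will show which cells were lost or split. Since a line favors big cells, I will compare lost and detected cells within my traced set. Then I will estimate each dose's difference from solvent by both methods, counting seedlings as replicates.

I don't know whether this imager has the bias, which has only limited support from other software. If losses depend on shape or the curves disagree, my tracings take precedence. I will call lobing unchanged only if their confidence intervals exclude an effect worth pursuing.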